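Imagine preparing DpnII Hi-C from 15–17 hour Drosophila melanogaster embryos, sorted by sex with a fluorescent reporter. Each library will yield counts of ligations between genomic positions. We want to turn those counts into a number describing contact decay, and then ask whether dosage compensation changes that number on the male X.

A ligation count reflects sampling depth, bin visibility and physical proximity. Downsampling raw reads to equal coverage matches the first. Balancing each chromosome separately in 25 kb bins, without its first two diagonals, handles the second.

Proximity falls approximately as a power of separation s, so the median signal P follows log P = a + b log s. Fit this over 50–375 kb. Halving all counts changes a and leaves b alone, yet b on the male X is about 0.1 less negative than on autosomes.

Since b reflects folding, consider what can alter folding. Active chromatin decays more slowly, so calculate D = b(male X) − b(female X) separately for active and inactive bins, and repeat against the autosomes.

Expect positive D in both states. However, each subtraction changes two things together: compensation is gained and homolog pairing, a likely contributor, is lost. One difference cannot determine two unknowns, however well coverage is matched. To obtain a second equation, perturb compensation or pairing alone, and measure D again before assigning its cause.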